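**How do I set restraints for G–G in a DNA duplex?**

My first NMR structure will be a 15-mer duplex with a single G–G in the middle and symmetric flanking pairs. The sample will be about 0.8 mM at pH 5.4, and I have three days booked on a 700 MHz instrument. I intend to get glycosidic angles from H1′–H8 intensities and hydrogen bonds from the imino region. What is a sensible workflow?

Most people would start with one NOESY, mark the weak H1′–H8 peaks as anti, and give each visible imino a hydrogen bond. At your mismatch, that could build the wrong pair. **Look for line broadening before you interpret a weak NOE.**

Duplexes like yours can show broad aromatic and NOESY peaks plus two upfield iminos. The guanines probably form a Hoogsteen pair that switches between syn–anti and anti–syn. On that picture, switching washes out the strong syn NOE, and the iminos come from a bonded anti base and a solvent-exposed syn base.

Start with the DNA you have. Take imino and aromatic spectra at several temperatures comfortably below melting, choose the one with the sharpest H8, and run a short-mixing NOESY there. Use your Watson–Crick guanines as the yardstick. If broad H8 signals sharpen or split and show a clearly stronger H1′–H8 NOE, you have found a syn base that exchange was hiding. A medium NOE doesn't rule syn out.

If the broadening won't go away, the question is still open. I would first try a duplex with N1-methylguanosine at one mismatch position to hold a single orientation. Use 15 mM sodium phosphate, 25 mM NaCl and 0.1 mM EDTA, pH 5.4, and look in a carbon HSQC for the downfield C8 shift of syn.

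Always record iminos for both the methylated and the plain duplex, at 10°C in that buffer, since the methyl could be what makes the base syn. One imino vanishes because you have replaced that proton, which tells you nothing about bonding. If the rest hardly change, that supports having trapped a state already present. If they change widely, don't base your structure on the analogue.

When you write the restraint file, use anti–anti if both guanines have sharp, full-intensity peaks, weak NOEs and anti-range C8 shifts. With broad peaks and two upfield iminos, leave out the anti restraints and test an exchanging Hoogsteen pair first.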